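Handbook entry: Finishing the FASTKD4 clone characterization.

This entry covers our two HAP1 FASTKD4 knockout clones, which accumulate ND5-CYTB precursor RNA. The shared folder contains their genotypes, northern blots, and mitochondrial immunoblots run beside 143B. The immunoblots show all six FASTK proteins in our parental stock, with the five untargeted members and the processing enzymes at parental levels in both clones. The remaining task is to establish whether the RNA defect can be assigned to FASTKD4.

The useful detail is that our parent makes all six proteins and the clones have lost only FASTKD4. Interpretation becomes difficult when a target was already silent, a relative was missing too, or editing raised or lowered another member. HAP1 can lack FASTKD2, for instance, though findings differ between laboratories and each stock needs comparison with an expressing line. Our blots already answer those questions, so proceed with the standard single-knockout analysis.

1. Quantify precursor and mature RNA in replicate cultures of the parent and both clones. Measuring both forms helps separate impaired processing from a change in overall abundance, and agreement between clones argues against a clonal accident.

2. Reintroduce FASTKD4 alongside an empty-vector control. Reversal of the defect ties it to the edited gene.

3. Label newly made mitochondrial proteins. Synthesis can stay normal despite a large drop in mature mRNA, so function needs its own measurement.

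4. If the clones agree and rescue works, attribute the processing defect to FASTKD4 loss. No change of cell line or paralog restoration is needed.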